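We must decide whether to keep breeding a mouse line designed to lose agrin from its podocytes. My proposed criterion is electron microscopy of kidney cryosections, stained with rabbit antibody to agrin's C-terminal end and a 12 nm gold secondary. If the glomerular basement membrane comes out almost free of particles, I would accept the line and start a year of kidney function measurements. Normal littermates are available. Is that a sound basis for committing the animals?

No, because normal mice would pass too. Their glomerular basement membrane labels very sparsely with those reagents, although fluorescence readily shows agrin. Add a bridging step: follow the primary with unconjugated goat anti-rabbit IgG, then 12 nm anti-goat gold, washing between them. Block with IgG-free albumin and avoid goat serum. This reveals the two normal agrin layers, giving you a pattern whose loss means something. Stain mutants, littermates and no-primary controls together, with fluorescence on neighboring sections. Commit to the year only if littermates show both layers and mutants clearly lose signal.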